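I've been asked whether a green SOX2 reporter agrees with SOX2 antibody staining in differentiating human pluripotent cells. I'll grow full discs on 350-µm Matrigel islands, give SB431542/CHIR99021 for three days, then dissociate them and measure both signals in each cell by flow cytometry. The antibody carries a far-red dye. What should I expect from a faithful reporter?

Spillover could fake agreement, but green and far-red are well separated.

I do notice that I'm reading only markers, which promise too much when the claim concerns some later accomplishment. Hormone-deficient fly larvae fed cholesterol can pass one moult and look cured, then develop no further. The equivalent here would be inferring protrusions from SOX2 and T: full discs mostly become correctly patterned domes, and reliable protrusion calls for induction between about half coverage and closure.

So I may well grow domes. But my question compares two signals within one cell, and the outline of its former colony doesn't enter into it. Domes usually supply both SOX2-rich center cells and T-positive edge cells, giving me the range I need. I'll use the full discs as planned, and expect a faithful reporter to be bright in antibody-bright cells and dimmer in the rest.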